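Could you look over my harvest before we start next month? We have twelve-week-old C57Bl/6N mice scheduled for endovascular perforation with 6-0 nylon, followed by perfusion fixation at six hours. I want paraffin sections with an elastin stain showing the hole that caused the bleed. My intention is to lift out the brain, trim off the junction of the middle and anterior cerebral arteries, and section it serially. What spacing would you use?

Change the harvest before choosing a spacing, because that junction will probably lack most of your tears. In C57Bl/6 mice, the filament usually appears to pierce the internal carotid just inside the skull, probably because it fails to follow a sharp bend there.

1. Check this in a few freshly euthanized mice, since the evidence is sparse and sites vary. Push your filament about 2 mm beyond resistance, which does not prove it has reached the junction, and leave it there.
2. Open the skull laterally from the foramen magnum, remove the calvarium and ease the brain away by pressing the cerebellum gently. Note the exit, tracing from the carotid canal, then cut the filament before removing the brain.
3. At harvest, **divide the carotid flush with the canal's inner opening, under direct vision**. Keep everything through the bifurcation, including a middle cerebral stump and the proximal anterior cerebral artery.
4. Collect consecutive sections from the proximal end, confirming intact vessel on either side of the breach.
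5. For absent or edge-touching breaches, examine the skull-base stump. If they keep occurring, consider decalcifying artery and bone together.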